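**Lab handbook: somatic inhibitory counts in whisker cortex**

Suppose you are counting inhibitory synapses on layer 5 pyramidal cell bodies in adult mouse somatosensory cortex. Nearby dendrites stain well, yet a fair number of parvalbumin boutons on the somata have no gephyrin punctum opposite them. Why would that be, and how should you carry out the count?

About a fifth to a third of inhibitory synapses here lack detectable gephyrin. They probably contain little or none, although probes might be overlooking existing clusters.

1. Identify synapses by GAD, VGAT and synapsin beside GABA-A receptor α1 in array tomography, because touching alone does not establish a synapse.
2. Score gephyrin afterwards in each group, because results differ among labs and you need your own figure. This reveals undercounting without explaining it.
3. Keep confirmed synapses in the total even when they are gephyrin-negative, because excluding them discards real inputs.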